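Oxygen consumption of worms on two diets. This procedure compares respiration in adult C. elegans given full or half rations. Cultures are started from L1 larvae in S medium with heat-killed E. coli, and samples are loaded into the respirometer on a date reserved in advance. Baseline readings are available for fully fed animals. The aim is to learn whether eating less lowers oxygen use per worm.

Each reading comes from whatever stage the larvae have reached on their food. Heat-killed bacteria may only just support growth, so halving them can yield arrested dauers, although live bacteria tolerate much greater dilution. Low oxygen use would then reflect arrest, and say nothing about adult metabolism.

1. Keep heat treatment, storage and worm density constant, because each may alter how much food larvae require.
2. Bring all animals to young adulthood on the full ration, then wash them and assign the diets. This matters most, since adults cannot enter dauer.
3. Where larval restriction is essential, first try 200, 100, 75, 50 and 25 percent rations beside live-food controls. The twofold figure is weakly supported, so measure your own limit.
4. Tally adults daily for a week, and identify dauers by survival in 1 percent SDS. Reserve the instrument only for rations that let almost every worm mature, since escapers are unrepresentative.
5. Inspect the stage before loading, and requalify every food batch, because the margin may change.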